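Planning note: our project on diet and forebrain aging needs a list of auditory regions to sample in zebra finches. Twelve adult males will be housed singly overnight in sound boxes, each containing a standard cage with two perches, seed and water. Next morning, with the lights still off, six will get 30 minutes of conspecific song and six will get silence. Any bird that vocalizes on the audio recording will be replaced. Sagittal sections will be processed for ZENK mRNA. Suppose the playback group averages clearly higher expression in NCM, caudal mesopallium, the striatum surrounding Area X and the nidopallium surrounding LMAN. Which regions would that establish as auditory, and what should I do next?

ZENK mRNA reports recent cellular activation, whatever its cause. Your comparison therefore captures everything that playback changes in a bird, including what he does on hearing another male. Calling a region auditory requires that hearing itself accounts for the difference.

Several competing explanations are already handled. Overnight isolation lets earlier induction subside, darkness removes visual stimulation, and 30 minutes suits the mRNA response. Replacing birds that vocalize removes singing and calling as causes. Six birds per group is reasonable for a large induction.

A silent bird is not necessarily a still one, however. Each cage leaves room to hop, turn and flap, and an audio screen for vocalizations does not measure these. Darkness usually keeps finches fairly still, which reduces the concern, but song could rouse some males while the controls doze. Two or three active birds could raise the playback mean in a region that never responds to sound in a stationary animal.

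Whether that matters depends on the anatomy. NCM and caudal mesopallium receive input through the ascending auditory pathway, so induction there has independent support. The striatum around Area X and the nidopallium around LMAN belong to anterior forebrain territory that is activated during body movement. These are precisely the places where movement could pass for hearing, and a larger group difference would not separate the two. The distinguishing evidence is whether expression stays elevated in playback birds that did not move, which cannot be recovered from the sections afterwards.

List NCM and caudal mesopallium as auditory, which I consider secure. The two anterior regions would be unestablished, because movement is a real, though unproven, risk. Add infrared video before running the birds, and extend your replacement rule in both groups to birds that hop, turn or flap. Include the anterior regions only if their elevation persists in still, silent birds.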